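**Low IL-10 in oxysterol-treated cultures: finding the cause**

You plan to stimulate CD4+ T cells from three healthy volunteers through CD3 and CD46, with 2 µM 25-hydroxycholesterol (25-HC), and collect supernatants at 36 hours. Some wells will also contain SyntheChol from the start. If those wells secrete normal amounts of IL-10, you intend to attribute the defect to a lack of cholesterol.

The usual reading treats rescue as bypass, which requires the block to stay in place. In these cells, cholesterol added with 25-HC restores SREBP-2 target transcripts along with IL-10. Rescue alone therefore shows neither a cholesterol shortage nor that upstream intermediates are dispensable.

For each volunteer, compare vehicle, 25-HC, cholesterol and both. Measure LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR against 18S, normalised to vehicle. Expect recovery with both sterols. Report that as lost repression, then test the cholesterol-free carrier and whether cholesterol restores IL-10 under a statin.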